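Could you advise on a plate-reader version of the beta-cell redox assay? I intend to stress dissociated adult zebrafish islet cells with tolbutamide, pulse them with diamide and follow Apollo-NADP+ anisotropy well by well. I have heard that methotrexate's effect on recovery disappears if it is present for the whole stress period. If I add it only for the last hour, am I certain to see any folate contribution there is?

No, that is not guaranteed. Final-hour methotrexate lowers the recovery plateau, and continuous dosing removes the drop, in perfused five-day embryos stressed with glibenclamide for eight hours. Your cells and stressor differ, so treat that as grounds for checking. Measure plateau as well as half-time, because in embryos only the plateau detectably moves. Should neither schedule lower it, verify stress and drug delivery, then try the folate-cycle inhibitor LY345899. Make your first plate an eight-hour stress with vehicle, final-hour methotrexate and continuous methotrexate side by side, and choose your schedule from that.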